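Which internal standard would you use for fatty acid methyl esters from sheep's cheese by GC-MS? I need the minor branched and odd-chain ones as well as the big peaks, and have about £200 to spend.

I'd use a perdeuterated methyl ester, ideally methyl heptadecanoate-d33, or methyl palmitate-d31 if it's cheaper. Sheep's cheese naturally contains the usual standards, including C13:0, C17:0 and C19:0, whereas a deuterated one has no background. A small pack should fit your budget, but get a quote.

Make a 1 mg/mL stock in hexane and add 50 µL to about 10 mg of fat before methylating with methanolic KOH. At that rate, 10 mg covers 200 samples. It elutes ahead of its unlabelled counterpart, possibly among your branched peaks, so quantify it on m/z 77, against 74 for the native saturates. Buy the ester, because base won't methylate the free acid.

Run each extract twice, using selected ion monitoring for the minor acids and a dilution or high split for the big peaks. You'll also need response factors from a quantitative FAME mix, borrowing the straight-chain isomer's factor as an approximation for branched acids.

If the £200 must cover that mix too, use ordinary methyl nonadecanoate at about 0.5 mg per sample and correct for native C19:0 using unspiked cheese. Tritridecanoin, with the same correction, is better if you want the standard to track methylation as well.

Keep vials capped and never dry the esters down, as none of these standards corrects for evaporation of C4 to C8.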